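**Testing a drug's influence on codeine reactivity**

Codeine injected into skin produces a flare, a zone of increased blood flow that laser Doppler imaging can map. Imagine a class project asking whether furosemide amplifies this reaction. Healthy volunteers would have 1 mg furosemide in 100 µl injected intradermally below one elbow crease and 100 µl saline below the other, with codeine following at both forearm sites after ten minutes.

A bigger flare on the treated arm would not prove amplification. Healthy forearm skin answers saline with a few square centimetres of flare, and 1 mg furosemide with roughly double that, without itching or swelling.

As laboratories have had mixed results, measure this locally by giving the two injections without codeine. Scan beforehand and once a minute for ten minutes. Outline the continuous patch above each site's baseline pixel mean plus two standard deviations, and find each person's drug-minus-saline area. If it is close to zero, with no itch or swelling, keep the simple design.

Otherwise, try testing each solution both with and without codeine, subtracting the codeine-free difference from the codeine difference. Include a pH-matched vehicle site, since alkalinity is one possible cause.

A student may ask, "Will that definitely sort it out?" No. The subtraction is an unproven remedy, and overlapping flares need not add, so real amplification could yield a value near zero. Run the codeine-free scans first, expand the design if they differ, and count only a clearly positive value as evidence of amplification.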